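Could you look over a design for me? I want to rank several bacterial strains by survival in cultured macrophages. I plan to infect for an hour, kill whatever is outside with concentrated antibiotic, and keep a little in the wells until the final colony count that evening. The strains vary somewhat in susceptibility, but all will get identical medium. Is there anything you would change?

I would drop the antibiotic after the initial kill. With two Burkholderia species in mouse bone marrow-derived macrophages, continued kanamycin at a level that scarcely kills in medium reduces both counts and makes the more susceptible species seem the weaker survivor. They grow similarly when it is omitted. It isn't established that other combinations behave this way, but identical medium cannot protect a ranking from a drug that affects strains unequally.

Here is the plan:

1. Find a concentration that eliminates every strain in your culture medium within one to two hours, and use it for the kill.
2. Wash thoroughly, add antibiotic-free medium, and lyse the baseline wells.
3. Plate supernatants as well as lysates at each harvest, since outside bacteria can now grow.
4. Express each final count relative to that strain's baseline.

Should you need continued antibiotic, split each strain's wells after the kill between your usual dose and none. Keeping it is reasonable if neither survival nor the gaps between strains change. Otherwise, build your ranking without it.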